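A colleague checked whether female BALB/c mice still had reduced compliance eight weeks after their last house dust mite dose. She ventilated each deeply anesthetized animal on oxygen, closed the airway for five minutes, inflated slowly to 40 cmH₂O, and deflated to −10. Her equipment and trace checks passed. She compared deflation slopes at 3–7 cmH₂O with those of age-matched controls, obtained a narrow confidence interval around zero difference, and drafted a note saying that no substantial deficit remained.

Her reading is sound. A null compliance result in allergic mice is misleading when it comes from oscillometry or from a partial loop begun with air in the lungs. Soon after exposure, those measurements shift by only a few percent even while full-range compliance is down by about a third.

Her procedure, however, included oxygen ventilation followed by airway closure. That degassed the lungs, and the sweep that followed covered their full range. Her slope is therefore already the measurement that exposes the deficit, and her confidence interval bears directly on it. No further maneuver is needed.

She should go ahead with the ordinary two-group comparison, giving the mean difference in ΔV/ΔP, its interval, and the number of animals. The note should identify the maneuver, the slope window, and the eight-week delay. It can then say that full-range compliance was similar to that of controls, within the limits of the interval. The conclusion concerns baseline compliance at that time, and she has rightly made no claim about airway responsiveness.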